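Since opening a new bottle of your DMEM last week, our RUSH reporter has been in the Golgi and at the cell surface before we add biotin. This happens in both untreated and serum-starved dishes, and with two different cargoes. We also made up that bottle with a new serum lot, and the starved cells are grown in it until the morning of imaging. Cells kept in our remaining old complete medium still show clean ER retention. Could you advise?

The likeliest cause is biotin in the new serum lot, as standard DMEM contains none. Morning starvation would not reverse overnight release.

1. Check that the bottle is not DMEM/F12 or another formulation containing biotin.
2. Using cells from your old medium, compare new DMEM plus old serum with old DMEM plus new serum overnight. If the old components are gone, compare dialysed and new serum in the new DMEM.
3. If leakage follows the serum, change lots or use dialysed serum. Alternatively, titrate in avidin during culture, then wash it out before adding 40 µM biotin.

Allow a day or two for freshly made reporter to accumulate. If leakage follows the DMEM, please send us its lot number so we can investigate.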